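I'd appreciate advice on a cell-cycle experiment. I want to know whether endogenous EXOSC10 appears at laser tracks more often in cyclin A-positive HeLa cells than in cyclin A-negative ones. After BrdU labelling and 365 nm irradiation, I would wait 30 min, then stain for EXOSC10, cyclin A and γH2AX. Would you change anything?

Your image reflects where EXOSC10 sits, and in HeLa that is chiefly the nucleoli, so tracks may be too faint to classify in either group. One hour of 40 nM actinomycin D before lasering shifts it into the nucleoplasm and accentuates the stripes. Keep the concentration down, as recruitment suffers when RNA polymerase II is inhibited.

Run a vehicle dish alongside at first. If its stripes are unclear and the drug improves them without boosting γH2AX, make your cyclin A comparison within pretreated dishes and label it accordingly.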